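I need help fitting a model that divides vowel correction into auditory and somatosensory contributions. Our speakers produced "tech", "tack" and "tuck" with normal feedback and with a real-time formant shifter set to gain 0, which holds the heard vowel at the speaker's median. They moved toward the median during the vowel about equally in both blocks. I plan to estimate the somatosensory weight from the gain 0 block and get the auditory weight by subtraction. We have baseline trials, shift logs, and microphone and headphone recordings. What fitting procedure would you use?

Your subtraction assumes that auditory error was zero in one block, so establish that input before fitting anything. A shifter works with imperfect formant estimates and filters, whose errors matter when deviations are as small as natural ones. Something like half the deviation can survive gain 0. Your model would credit any correction driven by that remainder to somatosensation.

First, set aside the logs, which contain requested values. Track both recordings with independent offline software, and average matching windows at 5–30% and 40–60% of each vowel. The early window matters most here, because it holds what speakers could react to.

Second, express each formant as c = 1200 × log2(F / baseline median), with offline medians specific to speaker, vowel and window. Compute D = sqrt(c1² + c2²) per trial and R = mean heard D / mean produced D per speaker.

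Third, check that the normal block gives R near 1, and look for tracking mistakes and constant offsets, which can inflate R under attenuation. A successful magnification test would not validate gain 0. Fix an exclusion rule before fitting, such as R of 1 or more under attenuation, and report the whole sample's ratios.

Fourth, examine production in bins of about 15 trials. Distance from the median may grow during the block, and 95% ellipse areas will help distinguish drift from wider spread, for which evidence is weak.

Now fit the model with measured early heard deviations as its auditory input. If they closely follow produced deviations, the two weights may be hard to separate, so report their uncertainty. Unless early heard deviation was negligible, equal correction shows only that the achieved reduction had no detectable effect.

Do not simply substitute one half for zero. That figure is a mid-vowel guide from one implementation, with audibility unknown. For further data collection, pilot gain 0 and raise it only if R is clearly below your target.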